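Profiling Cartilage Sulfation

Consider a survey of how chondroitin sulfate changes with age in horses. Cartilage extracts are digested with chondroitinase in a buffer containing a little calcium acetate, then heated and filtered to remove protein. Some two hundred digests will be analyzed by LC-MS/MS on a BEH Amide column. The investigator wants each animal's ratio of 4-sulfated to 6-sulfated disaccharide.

Add EDTA to 2.5 mM final once digestion is complete, ensuring that it exceeds calcium and magnesium combined. Heating stops the enzyme, but EDTA is there to protect the column. Without it, BEH Amide reportedly loses resolution quickly, and merging isomers would distort the ratio. Calcium is the presumed cause. Because the evidence comes from one laboratory, follow isomer resolution in a pooled cartilage digest throughout the survey. After heating, filter through 30 kDa regenerated cellulose, since polyethersulfone and polypropylene filter plates can leach PEG-like polymers.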